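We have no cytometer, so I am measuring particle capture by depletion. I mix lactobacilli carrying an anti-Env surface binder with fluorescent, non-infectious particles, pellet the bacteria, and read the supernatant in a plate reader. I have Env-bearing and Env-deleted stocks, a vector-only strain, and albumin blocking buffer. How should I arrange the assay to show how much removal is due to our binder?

Put 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) in PBS with 2% BSA, and do the binding in that. Particles without Env retain producer-cell glycoproteins, which probably engage bacterial lectins despite the albumin. They can adhere nonspecifically even more than your test particles, so treating their loss as a blank can hide real capture.

Equalize the stocks by p24. Mix each with binder cells, vector-only cells, and buffer alone, initially with and without sugar. Hold cell numbers and volumes constant, incubate, pellet, and read. After correcting for buffer fluorescence, calculate:

Removal (%) = 100 × (1 − supernatant signal with bacteria / signal without bacteria).

Report all four removal values. For Env-bearing particles, subtract vector-only removal from binder-strain removal to estimate the binder's contribution.

The sugar should reduce loss of Env-deleted particles while sparing specific capture. Evidence is limited and some particles may not respond, so check this and titrate the sugar if needed. Skip it if the binder recognizes mannose or natural adhesion belongs in your measurement.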